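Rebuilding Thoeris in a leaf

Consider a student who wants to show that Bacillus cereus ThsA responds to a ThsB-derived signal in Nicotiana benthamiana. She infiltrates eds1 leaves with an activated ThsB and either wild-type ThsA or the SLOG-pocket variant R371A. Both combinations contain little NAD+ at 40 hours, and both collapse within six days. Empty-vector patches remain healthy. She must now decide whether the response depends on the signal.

The customary approach treats the pocket mutant as an enzyme fixed at basal activity, but this overlooks the restraint that a sensor can impose. R371A can be lethal in leaves without ThsB, so its collapse does not disprove signal dependence.

The decisive test omits the producer. Express the mutant beside wild type, catalytically dead N112A, empty vector and a constitutive NADase. Repeat with activated ThsB and its catalytic-glutamate mutant. Begin at OD600 0.4 per construct and 0.8 overall, diluting any producer that depletes NAD+ or kills alone. Measure NAD+ near 40 hours, ion leakage from day three and death on days five to six.

At comparable protein levels, greater depletion than unstimulated wild type indicates autoactivity. Adding N112A should abolish it. A mutant is simply signal-blind only when its basal activity is not raised and the producer adds nothing. Signal dependence is judged from wild-type ThsA with active versus dead ThsB.

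The evidence covers one overexpressed ThsA in one plant, so each new ortholog or host needs this test.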